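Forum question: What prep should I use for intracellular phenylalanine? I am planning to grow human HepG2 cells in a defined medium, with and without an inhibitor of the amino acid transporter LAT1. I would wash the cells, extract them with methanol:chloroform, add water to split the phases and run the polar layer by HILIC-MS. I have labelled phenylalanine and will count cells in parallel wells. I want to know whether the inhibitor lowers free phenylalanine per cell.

Best answer: The usual approach is the unbuffered partition you describe, and its known flaw is that it converts about half of any arogenate in the sample into phenylalanine. That matters in leaves that accumulate this precursor, and arogenate-rich Arabidopsis can read up to sixfold too high. For such tissue, people need cold phase separation at pH 10, alkaline resuspension and chromatography that separates the two compounds.

Your cells are human, though. Animals lack the pathway that makes arogenate and get their phenylalanine from outside, so there is no arogenate pool to convert. Blocking a transporter will not create one. The ordinary procedure is appropriate, and it goes like this:

1. Grow replicate wells for each condition, with matched wells for counting, and harvest them at the same time after the last medium change.
2. Remove the medium and rinse quickly with ice-cold saline. The medium contains phenylalanine, so carryover would add to your signal, while a slow wash can let amino acids leak out.
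3. Quench and scrape in cold methanol containing a known amount of your labelled phenylalanine. Transfer to a tube, add chloroform and extract on ice.
4. Add water as in your normal protocol, vortex and centrifuge cold.
5. Collect the same volume of upper phase from each tube, dry it and redissolve it in your normal injection solvent.
6. Run the samples with a calibration series and a blank from a cell-free well that was given medium and washed in the same way. Identify phenylalanine by its mass and the standard's retention time.
7. Convert the ratio of unlabelled to labelled peak area into an amount, subtract the blank and divide by cell number. Compare the conditions across independent cultures.

You have no need for an alkaline buffer, or for split extracts to test for arogenate conversion. Keep the water partition and run the experiment as planned.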